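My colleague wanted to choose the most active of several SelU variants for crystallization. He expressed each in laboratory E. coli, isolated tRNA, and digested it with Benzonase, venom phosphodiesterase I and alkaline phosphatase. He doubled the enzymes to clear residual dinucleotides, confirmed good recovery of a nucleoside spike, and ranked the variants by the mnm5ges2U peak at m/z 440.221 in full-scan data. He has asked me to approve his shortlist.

I would hold the shortlist until he has examined m/z 594.2. Clearing dinucleotides with these enzymes apparently sends some mnm5ges2U into an uncharacterized product 154 Da heavier, as also happens with mnm5s2U near 458.1. His spike was already free and says nothing about that route. If the diverted share varies among digests, close rankings could reverse.

He should reopen the files, extract 594.2 ±0.2 over all retention times, and integrate the dinucleotide at 746.247 too. Credible peaks will show suitable isotopes and modified-base fragments, with no counterpart in an enzyme-only control. The quantity to rank is the three-form sum per amount of tRNA, with every area divided by that form's response factor. With only the nucleoside's factor, it is semiquantitative.

Because the effect has only qualitative support from one laboratory, he should redigest the leading samples at different doses and durations and look for stable sums. Insignificant extra peaks would vindicate his calculation. Large ones that he cannot calibrate call for a validated alternative digest before he discards close competitors.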